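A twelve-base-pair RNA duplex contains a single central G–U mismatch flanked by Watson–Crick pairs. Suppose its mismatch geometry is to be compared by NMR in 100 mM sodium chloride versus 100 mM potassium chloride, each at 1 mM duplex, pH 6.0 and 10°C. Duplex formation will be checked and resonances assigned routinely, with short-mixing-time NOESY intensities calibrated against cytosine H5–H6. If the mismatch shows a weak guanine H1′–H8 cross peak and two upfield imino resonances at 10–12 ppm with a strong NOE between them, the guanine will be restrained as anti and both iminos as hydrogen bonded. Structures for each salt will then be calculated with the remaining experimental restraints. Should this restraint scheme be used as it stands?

The anti restraint depends on a weak H1′–H8 peak really meaning a long distance. That distance is about 2.5 Å in a syn guanine, close to your cytosine H5–H6 reference, and about 3.7 Å in an anti guanine, giving a roughly tenfold intensity difference. Cooling to 10°C slows tumbling and encourages spin diffusion, but the short mixing time limits this, and indirect transfer would tend to strengthen an anti peak. It should not make a predominantly syn base look anti.

The iminos need more thought, because pH 6.0 and low temperature also slow solvent exchange and can make unpaired iminos visible at 10–12 ppm. Their shifts alone would therefore not establish hydrogen bonding. However, you also require a strong NOE between them. Once they are assigned to guanine H1 and uracil H3, which excludes one proton exchanging between two conformations, that NOE places the two pairing edges close together. With an anti guanine and Watson–Crick neighbours, this is the wobble arrangement, in which guanine H1 bonds to uracil O2 and uracil H3 bonds to guanine O6. An open or substantially shifted pair would be expected to weaken the contact or lose an imino signal.

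The salts do more than screen the backbone, since their different conductivities can affect pulse lengths and sensitivity. Calibration against H5–H6 within each sample removes that overall intensity difference. They could also shift a balance between hairpin and duplex, but your duplex check covers that.

Finally, the restraints themselves pull both structures towards the same pairing, which could conceal a salt effect. That would matter if you copied them from one salt to the other, but they are conditional on the observed spectra, so a sample that lost the signature would not receive them. If both show it, the shared pairing is supported by data, and the remaining restraints inform twist and stacking. A small population of another geometry could go undetected, but that would not invalidate a structure of the dominant form.

Yes, use the restraint scheme as it stands.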